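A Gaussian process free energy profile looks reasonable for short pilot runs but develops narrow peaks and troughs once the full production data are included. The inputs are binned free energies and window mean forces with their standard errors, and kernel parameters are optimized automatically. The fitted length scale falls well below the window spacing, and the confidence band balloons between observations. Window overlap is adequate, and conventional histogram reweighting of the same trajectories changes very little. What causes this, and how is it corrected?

The likeliest cause is overfitting from fixing the noise at the standard errors. Even accurate ones cover only sampling error, while residuals also contain kernel mismatch and unmodeled correlations. Large pilot errors hide these. Production data shrink those errors, so the optimizer shortens the length scale to fit the inconsistencies. Neighboring points then barely inform each other, and the band balloons between them. Stable reweighting points to the fit rather than the sampling.

Infer two noise variances along with the kernel parameters, one for binned free energies and one for mean forces. Expect them to exceed the sampling variances, though by how much depends on how well the kernel suits the system.

If ripples remain, refit with mean forces alone to separate the other possibilities:

1. If the ripples vanish, the binned values are probably mishandled. Give each window its own unknown free energy offset, include covariance between bins, and discard sparsely populated ones.

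2. If the ripples persist, check for slow relaxation by recomputing the standard errors with blocks longer than the correlation time.

3. If each data type fits smoothly alone but they fail together, check signs, units and spring conventions. The free energy gradient is the negative of the physical mean force.

Then reoptimize from several starting points, with the length scale bounded below at about the window spacing. A sound fit should stay off that bound, predict omitted windows within uncertainty, and agree with reweighting. Otherwise, fix the length scale at two to three spacings and check sensitivity, or report the reweighted profile with block bootstrap errors.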